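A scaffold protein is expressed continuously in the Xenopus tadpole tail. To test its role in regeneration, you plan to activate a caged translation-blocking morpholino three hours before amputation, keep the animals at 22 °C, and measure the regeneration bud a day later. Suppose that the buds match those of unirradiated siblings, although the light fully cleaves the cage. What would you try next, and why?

Model answer: The treatment prevents new synthesis in a tissue that is already stocked. Activity then falls only as quickly as the stock disappears, so a process that starts soon afterwards may escape. Scaffold made before irradiation could have built these buds, and calling it unnecessary would risk a false negative.

I would uncage much earlier, because these reagents can require almost a day. In zebrafish photoreceptors, polarity knockdown needs light about 22 hours before differentiation, while ten hours gives little effect, probably owing to residual protein. That is only a starting estimate for a frog.

I would try leads of 16, 22, 28 and 40 hours, retain unirradiated siblings, and stain for the scaffold at amputation. I would then repeat the regeneration test with the shortest lead that depletes the protein and leaves the uncut tail healthy.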